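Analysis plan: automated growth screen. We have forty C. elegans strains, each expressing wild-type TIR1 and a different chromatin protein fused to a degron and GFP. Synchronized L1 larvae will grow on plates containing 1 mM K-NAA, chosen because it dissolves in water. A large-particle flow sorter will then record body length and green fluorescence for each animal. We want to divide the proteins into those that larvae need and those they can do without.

Calling every full-length, nonfluorescent population "unaffected" could put essential proteins on the dispensable list. A strain that reaches adulthood on K-NAA can arrest on another auxin, IAA, even when GFP fades equally fast on both. Measuring fluorescence by machine does not remove this risk, and neither auxin is reliably stronger.

Each strain, including the TIR1-only parent, will therefore receive four separate treatments: 4 mM IAA, matched ethanol (1% with a 400 mM stock), 4 mM K-NAA, and plain medium. We are raising the dose because 1 mM can miss phenotypes, at least with IAA.

We will sample at least 100 animals per treatment daily through day four. Microscopy will confirm stages, adult gonad morphology, and GFP loss in several tissues after at least two hours of exposure.

Reproducible arrest on either auxin, with healthy controls, will count as a requirement. "No requirement detected" will need normal development and verified depletion on both. Negatives with persistent or unmeasurable GFP will remain inconclusive. Because nobody knows how often the auxins disagree, we will report them separately.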